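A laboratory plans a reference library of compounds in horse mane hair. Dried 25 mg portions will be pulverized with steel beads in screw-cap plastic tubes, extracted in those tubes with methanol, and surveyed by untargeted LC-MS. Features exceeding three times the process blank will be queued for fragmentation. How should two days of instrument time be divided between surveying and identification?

Any schedule depends on the survey list, and this list comes from a vessel that is abraded before it is soaked. Worn walls shed soluble material, which both produces signals and competes with the sample during detection.

In this case, methanol extracts contaminants from bead-scratched plastic, even in good tubes. The blank rule removes false entries, but a horse compound suppressed below detection never reaches the queue. The library could be incomplete however the days were divided.

The powder should therefore leave the milling tube while still dry. Pour it, without beads, into a clean, tared tube, neither scraping nor rinsing the old one. Weigh it, add 1 mL of methanol, and correct for the loss by dividing intensities by the transferred mass. Survey these extracts first, beside milled and mock-transferred blanks, and allot the identification time from the resulting list.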